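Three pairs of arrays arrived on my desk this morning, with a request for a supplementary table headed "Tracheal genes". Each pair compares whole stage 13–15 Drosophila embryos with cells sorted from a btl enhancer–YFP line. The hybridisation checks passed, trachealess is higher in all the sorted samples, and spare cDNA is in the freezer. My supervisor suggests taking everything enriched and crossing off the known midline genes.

That heading promises more than btl can deliver. The enhancer also works in lateral ectoderm, amnioserosa and endoderm, and the sorter cannot tell those cells from trachea. Crossing off midline genes leaves their transcripts untouched. Perhaps half the detected genes with known patterns could belong outside trachea and midline, though that estimate has narrow support and I must check our line.

I will survey whole embryos at high gain across stages 13–15. With the spare cDNA, I will measure sorted-to-embryo qPCR ratios for trachealess, single-minded, markers of the other fluorescent tissues, and twist as a carryover control. A roughly twofold rise in trachealess, matched by off-target markers, would implicate the label. I will also bin array signals every 0.5 log2 units and count genes annotated in situ as tracheal, ubiquitous, elsewhere or undetected.

Unless these checks surprise me, the table becomes "Genes enriched in btl reporter-positive cells", with staining to locate the best candidates. A truly tracheal table needs a fresh sort using a validated narrower enhancer or two intersecting labels.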